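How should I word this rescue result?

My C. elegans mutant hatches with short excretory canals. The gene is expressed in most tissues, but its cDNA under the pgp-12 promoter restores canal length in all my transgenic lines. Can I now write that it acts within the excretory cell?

Write "consistent with action in the excretory cell." Canals start growing in embryos, when pgp-12 and glt-3 reporters also label other tissues. Those tissues might supply the rescue in every line, although the size of that risk is unknown.

Image your fragment's reporter in whole embryos. Before claiming autonomy, repeat the rescue with a verified driver, such as the 785 bp T28H11.8 promoter, or deplete the protein cell-specifically. If you use ZF1, include tag-only, no-driver animals, since endogenous ZIF-1 degrades tagged protein in early somatic cells. Use zif-1(gk117) if your protein is needed then.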